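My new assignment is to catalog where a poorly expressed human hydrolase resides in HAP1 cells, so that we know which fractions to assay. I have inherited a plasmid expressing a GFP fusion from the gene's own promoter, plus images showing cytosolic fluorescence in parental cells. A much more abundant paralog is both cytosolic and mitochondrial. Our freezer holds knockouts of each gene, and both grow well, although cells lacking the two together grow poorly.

Those growth patterns suggest redundancy, and every image I have was taken with the abundant paralog present. A mitochondrial pool could be undetectable in that background, even with a better detector.

My priority is to verify the paralog knockout and transfect it beside parental cells with the inherited plasmid. I will also put a strong-promoter version into parental cells. Tagged paralog will serve as my positive control, and each line stained with mitochondrial dye alone will set its own threshold.

The next day, I will take single confocal sections at matched settings, looking for faint mitochondrial enrichment over the surrounding cytosol. I will tally the positive fraction for each transfection.

If both manipulations reveal mitochondria, I have reasonable evidence of targeting. If only overexpression does, I must consider mistargeting. I also need to check whether the knockout raises my hydrolase's transcript.

I am borrowing from slim evidence in plants, with no known mechanism, so I will seek confirmation in parental-cell mitochondrial proteomics. My catalog will give each location's conditions without implying normal amounts.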